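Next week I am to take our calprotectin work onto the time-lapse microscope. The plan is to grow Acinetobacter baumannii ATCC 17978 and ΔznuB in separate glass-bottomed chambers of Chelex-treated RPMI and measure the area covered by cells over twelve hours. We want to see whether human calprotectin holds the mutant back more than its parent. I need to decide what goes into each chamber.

A rushed experiment could give me two sets of equally sluggish movies and the false conclusion that znuB doesn't matter. In ordinary growth assays in this medium, leaving both manganese and zinc scarce makes the parent grow poorly too and buries the mutant's extra sensitivity. With 25 µM manganese and no added zinc, the difference appears. Manganese might be feeding a deprived wildtype or hindering another zinc route in the mutant, but neither explanation is proven.

Imaging chambers go beyond where the effect is known, and labs already differ in what they see, so I will start from that recipe and test it on the microscope.

1. I will add 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ to the treated RPMI.
2. I will prepare calprotectin at five times each final dose in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. One volume goes into four volumes of medium, covering 0–400 µg/mL.
3. The main chambers will get manganese to a final 25 µM and no zinc. This is the choice that matters most.
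4. Overnight cultures will spend one hour at 1:20 in treated RPMI without added metals, then go 1:50 into the chambers.
5. At 0 and 100 µg/mL, I will also image chambers with neither metal, with 25 µM zinc, and with both. I am looking for the mutant to drop behind with manganese and catch up with zinc. Manganese should not slow it in the absence of calprotectin.
6. I will plot raw area against time and make sure crowding hasn't capped the measurement. Then I will divide growth at 10–12 hours by that of the same strain and medium without calprotectin.

I will book the first session for the metal controls and lay out the full dose series with manganese alone.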